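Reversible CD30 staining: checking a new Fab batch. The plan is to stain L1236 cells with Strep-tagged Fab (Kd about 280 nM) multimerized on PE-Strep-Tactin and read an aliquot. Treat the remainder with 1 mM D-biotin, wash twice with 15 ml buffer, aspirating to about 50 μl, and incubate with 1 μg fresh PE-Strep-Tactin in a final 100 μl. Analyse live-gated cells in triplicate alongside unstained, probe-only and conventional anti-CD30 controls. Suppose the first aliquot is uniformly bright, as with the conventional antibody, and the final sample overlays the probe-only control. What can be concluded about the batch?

My final readout is PE on cells, which could come from undissociated multimer or from fresh probe finding leftover Strep-tags. A dark sample could mean the Fab has gone, or that carried-over biotin has blocked the probe, so I need to compare amounts.

Starting from a pellet in 50 μl of 1 mM biotin, each 15 ml wash dilutes about 300-fold. Two leave roughly 11 nM, or 0.6 pmol in 50 μl. One microgram of probe provides roughly 13 pmol of sites if that mass includes PE, and about 75 pmol if it refers to Strep-Tactin alone. Biotin could therefore occupy at most about 4% of them. I would need some twenty times more carryover to exhaust the probe, which is unlikely provided the biotin solution is spun off before washing. If plenty of Fab remained, I should see staining above the probe-only control.

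Could the probe miss Fab because it falls off during the test? At 280 nM affinity, I would roughly expect monomers to leave within seconds to minutes, but that is the very behaviour being checked. A batch that stuck persistently would keep its tags on the cell and recapture probe, and the bright first aliquot shows that those tags work.

I conclude that the batch stains L1236 cells as expected for CD30 and is reversible under these conditions. Both multimer and surface Fab are removed to below the detection limit of the cytometer, so the batch passes this check.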